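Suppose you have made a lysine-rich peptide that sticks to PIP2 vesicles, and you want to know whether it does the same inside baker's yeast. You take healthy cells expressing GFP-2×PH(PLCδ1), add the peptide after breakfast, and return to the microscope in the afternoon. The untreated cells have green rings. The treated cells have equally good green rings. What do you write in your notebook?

Write "undecided." With PIP2 at normal levels, those rings can survive an active binder, probably because the probe wins the competition. So remove some PIP2 first. Induce myristoylated p110α until labeling is intermediate, and ask whether the peptide eliminates more rings there than in kinase-dead controls. Don't deplete severely, or nothing remains to lose. Then test growth using the gentler, soluble p110α, which is harmless alone but should make a binder more inhibitory. Our evidence for this comes from neomycin, so run it beside your peptide.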